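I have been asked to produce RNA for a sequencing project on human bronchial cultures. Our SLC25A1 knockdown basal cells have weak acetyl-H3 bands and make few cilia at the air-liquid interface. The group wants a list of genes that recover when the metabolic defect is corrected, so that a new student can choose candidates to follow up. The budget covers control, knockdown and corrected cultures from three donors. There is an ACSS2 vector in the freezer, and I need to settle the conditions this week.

These defects arise because less citrate leaves the mitochondria, so ACLY has less to turn into acetyl-CoA for histones. My gene list depends on the third arm really correcting that.

ACSS2 with acetate is a poor choice. The enzyme raises total acetyl-CoA, but in these cells I should expect even fewer cilia, probably because the two routes feed different pools. That explanation is unproven, and overexpression itself may be harmful. Either way, I could end up labelling a deeper defect as recovery.

I will restore citrate instead:

1. Express SLC13A5, since basal cells have almost none of this uptake transporter.
2. Pilot it with and without citrate, confirming that intracellular citrate rises.
3. Alongside, compare knockdown-resistant wild-type SLC25A1 with transport-dead R282H at matched protein levels.
4. Bank RNA and check FOXJ1 promoter accessibility and H3K27 acetylation around day 2.
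5. Score cilia and goblet cells in sister inserts at three weeks.

I will only sequence an arm as corrected once its ciliation improves. Citrate rescue will probably be partial, so genes that stay low may still depend on citrate.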